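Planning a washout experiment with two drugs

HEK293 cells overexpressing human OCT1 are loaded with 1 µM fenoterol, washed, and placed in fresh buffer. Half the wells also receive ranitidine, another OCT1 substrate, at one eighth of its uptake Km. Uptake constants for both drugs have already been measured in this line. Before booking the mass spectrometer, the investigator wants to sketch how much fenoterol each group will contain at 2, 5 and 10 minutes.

The sketch should allow for ranitidine slowing the washout substantially. A second OCT1 substrate can roughly double retention within two minutes, even well below its Km.

The customary calculation, S/(Km + S), gives 11% occupancy and suggests slightly faster exchange. However, it describes only the outer face of the transporter. Ranitidine is carried inward, where it might accumulate and obstruct export. Even a failure to inhibit fenoterol uptake would leave this possibility open.

Estimate the upper limit of internal ranitidine as Vmax × S/(Km + S) × time, divided by cell water volume. An influx of 240 pmol/min/mg into an assumed 6 µL/mg supplies up to 40 µM in one minute.

Then measure cellular fenoterol at zero and 30 seconds as well as the planned times, because the curves may separate early. Report treated-to-buffer ratios and run empty-vector cells alongside.

The twofold figure rests on narrow evidence from overexpressing cells, and the site of inhibition is unproven. This pair could instead stimulate efflux or show no interaction, which the time course will reveal.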